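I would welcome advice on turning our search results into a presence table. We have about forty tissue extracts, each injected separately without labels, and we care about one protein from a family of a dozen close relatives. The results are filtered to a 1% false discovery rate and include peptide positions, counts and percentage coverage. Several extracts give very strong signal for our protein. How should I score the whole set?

Base each call on coverage and abundance together. Extracts lacking the gene can return several unique peptides despite your filter, so a two-peptide threshold may admit negatives, and insisting on none may exclude nobody.

Start by discarding peptides shared with relatives, along with the exported coverage. Map the remainder onto the mature protein and take all residues seen in any extract as your denominator. Work out what percentage each extract covers. Then average its counts over one set of non-overlapping exclusive peptides spanning that region.

Plot the two values and draw cutoffs between the clusters, using a known negative to gauge background if possible. Score nearly full, consistently strong signal as present and fragmentary traces as probably absent. Leave anything else open, and report abundance if there is no gap.

Check that an abundant relative expected everywhere stays steady, since poor loading can mimic absence. This approach has had little validation, so verify some calls of each kind by sequencing or with a specific antibody.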